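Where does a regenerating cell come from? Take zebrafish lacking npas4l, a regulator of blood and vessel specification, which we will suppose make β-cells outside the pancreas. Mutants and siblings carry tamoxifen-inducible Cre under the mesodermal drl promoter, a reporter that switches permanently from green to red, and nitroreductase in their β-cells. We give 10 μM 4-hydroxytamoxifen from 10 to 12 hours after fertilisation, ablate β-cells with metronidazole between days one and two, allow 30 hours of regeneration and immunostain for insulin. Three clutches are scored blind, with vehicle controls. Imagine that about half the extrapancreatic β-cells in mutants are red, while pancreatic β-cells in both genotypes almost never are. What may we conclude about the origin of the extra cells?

Your tracer was characterised in normal embryos, and it relies on drl marking the same tissue during the pulse in your mutants. It also relies on recombination being confined to an early window, so those are the properties I would examine.

Could losing npas4l switch drl on in endoderm, the usual source of β-cells? That would mislead you, but npas4l acts within the mesoderm to specify blood and vessel progenitors, after the germ layers have separated. Its loss should redirect those cells or reduce their drl expression, with no evident reason to activate drl in another germ layer. You also have a good internal check, because pancreatic β-cells in the mutants are almost never red. To explain your result, misexpression would have to label a substantial non-mesodermal source while sparing the pancreatic lineage. That is possible but unlikely.

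Timing matters because drl is active more broadly in early mesendoderm, and neither Cre protein nor tamoxifen vanishes instantly. By 10 to 12 hours, however, the reporter is largely restricted to lateral plate mesoderm, and the unlabelled pancreatic cells show that little relevant endoderm was caught. They also argue against Cre being activated simply by becoming a β-cell or regenerating. The new cells arise well after washout, and your vehicle controls cover recombination without drug.

You can reasonably conclude that at least about half of the extrapancreatic β-cells descend from drl-expressing mesoderm, most likely lateral plate mesoderm, while pancreatic β-cells retain their usual origin. The remaining cells need not have a different source, because a two-hour pulse normally labels only part of a lineage. The experiment does not establish that they specifically came from would-be vessel or blood progenitors, which would require a narrower tracer, but the mesodermal assignment stands.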